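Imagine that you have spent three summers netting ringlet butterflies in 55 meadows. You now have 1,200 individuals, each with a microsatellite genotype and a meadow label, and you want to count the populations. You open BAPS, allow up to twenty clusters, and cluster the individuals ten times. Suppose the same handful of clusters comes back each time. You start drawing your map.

Samples like yours come from landscapes where occasional migrants keep little colonies genetically close to their big neighbours. Allowing twenty clusters also starts the search with at most twenty piles, and those colonies may stay buried every time. How would you know? Cluster whole meadows, using the same genotypes and model, and compare log marginal likelihoods. If meadows win, your individual search overlooked an answer available to it. So allow a hundred clusters, then three hundred, then more, until individuals draw level or win and the score settles. Then draw your map.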